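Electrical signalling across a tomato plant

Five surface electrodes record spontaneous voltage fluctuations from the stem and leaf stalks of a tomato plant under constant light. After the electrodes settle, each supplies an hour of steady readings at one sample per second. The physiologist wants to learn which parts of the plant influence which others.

A signal can determine another without correlating with it. Let x be zero-mean Gaussian activity, with y(t) = x(t−1)² + noise and z(t) = x(t−2)² + noise. Since E[x³] = 0, x is useless as a linear predictor. Yet y(t−1) contains the square that drives z, so a linear model infers y → z. Phase shuffling erases this relationship, making the false arrow significant. Such substitutions plausibly explain why partial directed coherence (PDC) can invent links across an entire network.

Conditioning on x(t−2) leaves y with no further information about z. This motivates partial mutual information on mixed embedding (PMIME). For each electrode, successively select the lagged signals adding most conditional mutual information about its future, stopping when gains are insignificant. Other electrodes with selected lags are its drivers.

Compute both networks. If PDC's is far denser and conflicts with PMIME's, distrust it throughout. However, PMIME can fail when coupling occupies particular frequency bands, and nonlinear coupling of that kind remains unresolved. Support is thin and inconsistent, so try both on known networks simulated with the plant's spectra.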